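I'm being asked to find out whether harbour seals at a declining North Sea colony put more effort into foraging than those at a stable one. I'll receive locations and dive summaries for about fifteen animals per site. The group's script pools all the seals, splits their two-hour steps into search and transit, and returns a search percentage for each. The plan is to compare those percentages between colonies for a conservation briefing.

My colony contrast rests on individual search shares, so I need to know how much they depend on the script. With just search and transit available, intermediate movement lacks a state, and some slow, winding swimming gets filed as transit. For harbour seals, I should expect about a sixth more labelled search from a second search state.

The spread matters more than that average. One seal may gain next to nothing and another over 40%. If the large gains cluster at one colony, the contrast could grow, vanish or reverse, and multiplying everyone by the same factor wouldn't reveal it.

I'll start with the two-hour interpolated tracks and fix two states in advance. Non-diving covers intervals in which diving fills less than 44.4% of the time. Unknown covers missing dive summaries and location gaps beyond six hours.

Next I'll fit two hidden Markov models in momentuHMM, each pooled over both colonies, one with two movement states and one with three. Both get gamma step lengths, wrapped Cauchy turning angles with mean zero, and 25 random starts, of which I'll keep the best for Viterbi decoding. Ordered by step length and persistence, the three states are focused search, broad search and transit.

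I'll then set the BIC values, distributions and mapped tracks side by side. I want to see whether the two-state step distributions overlap heavily, and whether three states reserve transit more for quick, directed travel.

Then comes the deciding step. I'll tabulate both search shares for every seal, run the colony comparison on each set, and map all the relabelled intervals. Waiting near a haulout can mimic search, so the briefing will say "putative foraging" for both search states.

If the colony conclusion is the same either way, I'll report the script's budget. If it differs and the relabelled track is slow and winding, I'll compare the colonies on focused and broad search separately. If that track looks unlike search, or I can't inspect it, I'll give the colony contrast under both budgets.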